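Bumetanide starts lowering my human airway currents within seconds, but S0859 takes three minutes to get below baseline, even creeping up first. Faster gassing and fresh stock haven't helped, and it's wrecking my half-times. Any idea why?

My best bet is a transient current from S0859 itself, probably through calcium-activated chloride channels, masking the early fall. Carbonic anhydrase and sodium/proton exchange can also sustain secretion after bicarbonate uptake is blocked, and S0859 is lipophilic and may equilibrate slowly through the filter. Your fast bumetanide response argues against poor mixing.

Add S0859 after CFTRinh-172 in matched inserts to time the transient. Apical CaCCinh-A01 pretreatment may suppress it, but check that it does and that it spares CFTR current.

Also run matched inserts with vehicle alone, basolateral S0859 at 30 µM, and S0859 in bicarbonate-free HEPES gassed with oxygen, plus 100 µM acetazolamide. If vehicle reproduces the rise, suspect DMSO or drift, keep DMSO at or below 0.1% and subtract that trace. Any drug response surviving without bicarbonate is probably off-target (S0859 also inhibits monocarboxylate transporters). If the slow fall disappears, it fits bicarbonate transport.

To check delivery, premix the dose in a little warm bath solution just before adding it. A shorter lag suggests the stock was precipitating on entry.

For half-times, record to a plateau, allowing 10 to 15 minutes. Unless the transient is suppressed, fit only after it ends, checking that a later start gives the same half-time. Alternatively, subtract the CFTR-blocked response as an approximate correction, but only if it returns to baseline, or you'll remove real inhibition. If the transient overlaps most of the fall, compare plateau inhibition instead, since half-times for these two drugs won't reflect relative transporter activity anyway.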